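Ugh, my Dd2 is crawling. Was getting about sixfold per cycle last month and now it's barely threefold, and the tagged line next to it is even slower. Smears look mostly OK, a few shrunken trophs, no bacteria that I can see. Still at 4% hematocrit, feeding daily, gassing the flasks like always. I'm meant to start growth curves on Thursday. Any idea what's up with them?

My bet is the blood or the medium, since both lines slowed together. Check what changed about a month ago. In order of likelihood:

- The red cells may be old or from a poor donor. Switch to freshly washed cells from another donor, ideally under a week old.
- The medium may have aged, or you may have a weak AlbuMAX or serum lot. Make it fresh with a proven lot, fresh glutamine and about 50 mg/L hypoxanthine.
- Gas or temperature may be off, which would also explain shrunken trophs. Try another cylinder, check that the caps seal and confirm 37°C with a separate thermometer.
- Mycoplasma is easily missed on Giemsa smears. Run a PCR now and replace positive cultures with clean stocks.

Today, split the Dd2 four ways, with old or new blood in old or new medium, at 0.5% rings and 2% hematocrit. Counts at 48 hours should point to the culprit, though recovery can take two cycles. If all four stay slow, suspect gas, temperature or mycoplasma. Keep stocks below 2 to 3% parasitemia, since 4% hematocrit exhausts medium quickly.

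Thaw backups of both lines now too. I'd postpone Thursday unless Dd2 has managed two cycles near sixfold, because stress could exaggerate any cost of the tag.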